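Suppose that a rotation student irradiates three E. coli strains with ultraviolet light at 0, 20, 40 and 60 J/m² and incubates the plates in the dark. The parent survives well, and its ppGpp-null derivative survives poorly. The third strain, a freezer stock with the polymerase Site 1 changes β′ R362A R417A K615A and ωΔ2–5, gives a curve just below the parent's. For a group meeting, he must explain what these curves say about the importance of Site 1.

These curves cannot show that Site 1 is unimportant. The freezer strain has mainly lost contacts to ppGpp's phosphates. It retains I619, which packs against guanine, and D622 and Q623, which recognize the base's edge. It may therefore still bind, although only a direct assay can tell.

The informative strain is β′ K615A I619A D622A Q623A with a normal ω subunit. Its curve should lie near the ppGpp-null curve, reversing the apparent conclusion. The null remains slightly more sensitive at low doses, which leaves room for additional targets.

To establish that binding is lost, the student should mix 0.1 µM radiolabeled ppGpp with purified elongation complexes at concentrations, C, up to 12.5 µM, beyond which they may precipitate. After spotting onto nitrocellulose, he should fit fraction bound = Bmax × C/(Kd + C). Wild type should yield an approximate Kd of 17 µM, and the pocket mutant should bind too weakly for a fit.

Finally, he should combine the pocket and ppGpp-null mutations and irradiate at doses that leave countable colonies. Survival matching the null argues against an independent polymerase defect.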